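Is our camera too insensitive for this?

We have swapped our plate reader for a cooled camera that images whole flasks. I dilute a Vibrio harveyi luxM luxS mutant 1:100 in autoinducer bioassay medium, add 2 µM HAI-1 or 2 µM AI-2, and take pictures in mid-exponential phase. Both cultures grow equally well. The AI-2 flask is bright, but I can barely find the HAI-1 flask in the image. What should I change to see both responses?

Best answer: Add a flask with both signals, because your camera may be fine. At this stage, expect HAI-1 alone to give roughly a thousandth of the AI-2 light.

Two sizeable partial responses sound reasonable, but the receptors share a relay. Those without ligand keep phosphorylating it, leaving too little LuxR for much light. Your mutant can still make CAI-1, though that builds up mainly near stationary phase. A bright overnight HAI-1 flask may therefore contain two signals.

Set up vehicle, 0.1 µM D-HAI-1, 0.2 µM AI-2, and the combination. Keep volumes and imaging geometry equal, and avoid saturated pixels. For each flask, calculate R as blank-corrected light divided by optical density. HAI-1 should roughly double the low-dose AI-2 response. The effect is more than additive if R(both) exceeds R(HAI-1) + R(AI-2) − R(vehicle).

Results differ between labs, and the CAI-1 explanation has not been tested directly. Image your flasks early and late, and compare a triple synthase mutant with and without a CAI-1 source.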